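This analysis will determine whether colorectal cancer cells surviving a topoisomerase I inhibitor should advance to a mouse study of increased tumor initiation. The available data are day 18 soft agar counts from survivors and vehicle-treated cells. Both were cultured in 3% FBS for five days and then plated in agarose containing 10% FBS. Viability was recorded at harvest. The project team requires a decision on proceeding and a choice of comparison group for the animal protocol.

Parental cells precultured in 10% FBS will be assayed alongside the 3% pair before any animals are committed. A drug arm in 10% will complete the design. Existing counts cannot establish a gain over normal parental growth, because low serum before harvest can almost abolish colony formation without rescue by serum in the gel. As the generality of this effect is unknown, the two vehicle arms will test it directly.

Serum will remain fixed from seeding, and all arms will be harvested identically and plated in triplicate at equal viable numbers. Efficiency will be colonies divided by viable cells plated. The endpoint will be drug minus vehicle efficiency within each serum level, since near-zero controls destabilize fold changes.

Full-serum vehicle wells will be reviewed first. If neither vehicle arm grows, viability, gel quality, and line competence will be checked. An increase at both serum levels will support proceeding, with comparison cells of matching serum history. If survivors exceed only the 3% control, the finding will be reported as specific to that condition, and the mouse study will be deferred. If preculture makes no difference, the original pair will govern the decision.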